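How often does a mutant look normal because nothing has been asked of it? In today's reading, the mould Aspergillus niger makes almost no resting bodies on routine plates, so strains unable to make them go unnoticed. Detergent in malt agar brings out the parent's ability, for unknown reasons.

Then there is a DNA repair protein whose mutant form fails in cells but works in a standard buffer. Slightly more salt uncovers the defect, possibly by loosening already weak contacts. The shared pattern is a routine test that omits the revealing condition.

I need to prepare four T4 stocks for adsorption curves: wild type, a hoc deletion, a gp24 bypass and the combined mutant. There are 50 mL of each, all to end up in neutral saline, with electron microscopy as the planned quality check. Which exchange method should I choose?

A micrograph, like the routine plate or standard buffer, can pass a defective mutant, since it doesn't show how a head endures flow. If I pumped all four and trusted appearances, I could overrate what survived.

The particular fact I need is that the combined mutant can lose infectivity in hollow fiber, although Hoc otherwise matters little to stability. It gets gravity Sepharose 4B in saline, split across runs, and I'll keep the void peak. Should pumping become necessary, I'll reserve most of the stock and pilot the remainder beside wild type at the intended settings, comparing total plaque-forming units in and out.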